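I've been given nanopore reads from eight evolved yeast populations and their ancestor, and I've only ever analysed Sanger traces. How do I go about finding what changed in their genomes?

Map everything to the reference genome (S288C for S. cerevisiae), then look for variants that are more frequent in the evolved populations than in the ancestor. Galaxy lets you do much of this without the command line.

Check the reads with NanoPlot, align with minimap2 (map-ont) and measure depth with mosdepth, ideally finding 100× or more. Coverage plots also reveal aneuploidies and amplifications.

Because populations are mixtures, use ClairS for small variants, with the ancestor as the "normal", and run Sniffles2 in both standard and mosaic modes for structural changes. Clair3 is better if you sequence individual clones. Annotate with SnpEff.

Inspect candidates in IGV, distrusting homopolymer indels and frequencies below about 10%. Prioritise genes hit in several populations, and confirm those by Sanger sequencing individual colonies.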